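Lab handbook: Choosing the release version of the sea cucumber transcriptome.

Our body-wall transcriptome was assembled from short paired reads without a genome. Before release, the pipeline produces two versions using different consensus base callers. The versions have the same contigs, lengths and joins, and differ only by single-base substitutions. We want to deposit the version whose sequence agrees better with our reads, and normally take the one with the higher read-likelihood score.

1. Run RSEM-EVAL on both versions and keep the higher, meaning less negative, score. The question is which base calls better explain the reads, and the likelihood addresses that directly.

2. Hold the reads and scoring parameters constant. Otherwise, a difference could come from the inputs to the scorer.

3. Treat that one score as sufficient for this choice. Trouble arises when candidates differ in completeness, duplication or joins, as the outputs of different assemblers do. RSEM-EVAL can then favor bloated or misassembled candidates while TransRate favors lean, fragmented ones. Experience of this varies by lab, so for such comparisons, check both rankings along with full-length recovery and redundancy. Our two versions share every contig and join, which leaves no such trade-off to settle.

4. Deposit the winner and log each version's score with the software settings, so that the choice can be reproduced. Describe it as the better-supported consensus, since base-level agreement is what was compared.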